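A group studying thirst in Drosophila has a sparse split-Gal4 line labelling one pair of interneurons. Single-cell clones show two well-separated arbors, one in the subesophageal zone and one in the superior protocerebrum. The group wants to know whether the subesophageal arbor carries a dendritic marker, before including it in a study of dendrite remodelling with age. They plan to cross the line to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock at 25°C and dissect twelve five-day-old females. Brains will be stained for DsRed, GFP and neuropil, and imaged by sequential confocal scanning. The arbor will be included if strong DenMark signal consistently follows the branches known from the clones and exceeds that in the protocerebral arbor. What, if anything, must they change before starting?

The line labels just one pair of neurons, and the clones already show where their two arbors lie. The group only needs to know whether the subesophageal arbor is enriched for a dendritic marker, which is a narrower claim than saying that it only receives input.

DenMark is a tagged mammalian membrane protein used to mark the somatodendritic compartment of fly neurons. Reading it depends on the cell having distinguishable compartments and on the signal being assignable to that cell. Sparse fly interneurons with widely separated arbors suit it well. Mixed input and output branches are possible, but some synaptotagmin in the subesophageal zone would not undo a positive DenMark result.

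Strong expression could spill DenMark into axons. However, the criterion compares two arbors within the same brain, and 25°C is an ordinary rearing temperature. Spillover should mostly blur a real difference. Expression could also disturb branching, but requiring the signal to follow the known branches should expose any gross change. Accumulation over weeks might matter in old flies, but these are five days old, and nothing commits the later ageing study to this reporter.

The practical details also fit. Antibodies against DsRed recognise the mCherry in DenMark, the GFP stain reports synaptotagmin separately, and sequential scanning limits bleed-through. Having the reporters on the third chromosome is no obstacle, because the progeny inherit them from one parent and the split halves from the other, without any need for recombination. Cell bodies may be bright, but the clones allow them to be distinguished from the arbor. Twelve brains are enough to judge whether a strong pattern is consistent.

Nothing needs to change, and they should run the cross and apply the inclusion rule as written. My one precaution is to image both arbors in each brain with identical, unsaturated settings, since the decision rests on their relative brightness. I am confident that the design can answer their question, although whether this arbor qualifies will only be known once they see the stain.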